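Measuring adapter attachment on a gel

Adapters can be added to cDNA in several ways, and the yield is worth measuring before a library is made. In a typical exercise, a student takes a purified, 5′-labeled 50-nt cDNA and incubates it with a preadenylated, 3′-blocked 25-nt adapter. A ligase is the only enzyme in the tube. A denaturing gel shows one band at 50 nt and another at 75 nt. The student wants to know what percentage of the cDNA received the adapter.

A band's length identifies its contents only if no other product can have that length. When a reverse transcriptase attaches adapters by template switching, jumps onto spare starting template or initiation by free primer can mimic the desired product. Those bands need sequencing so that only their adapter-containing share is credited. Here nothing can copy a template, and joining the adapter is the only route to 75 nt. Subtract background and calculate the yield directly as 100 × upper band / (upper band + lower band).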